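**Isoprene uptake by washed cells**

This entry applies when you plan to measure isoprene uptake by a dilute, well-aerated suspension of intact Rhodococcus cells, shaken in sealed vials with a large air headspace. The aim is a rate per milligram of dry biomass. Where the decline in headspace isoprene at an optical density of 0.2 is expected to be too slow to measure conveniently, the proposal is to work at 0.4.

Doubling the density is appropriate. Adding more catalyst can be counterproductive when purified, iron-deficient isoprene oxygenase goes into a fixed amount of lysate that supplies its partners, where a larger dose can give a slower reaction. Here the addition is intact cells. Each brings its own oxygenase, reductase, ferredoxin and coupling protein, so their ratios stay the same.

1. Harvest and wash one isoprene-grown culture, and resuspend it to an optical density of 0.4. Using one culture keeps the enzyme content of the cells consistent between vials.

2. Reserve a measured volume for dry weight, or use a calibration for this strain, because the final rate will be expressed per unit of biomass.

3. Dispense equal volumes into replicate vials and seal them with PTFE-faced septa. Matching the liquid and headspace volumes makes isoprene partition alike in every vial.

4. Prepare buffer-only vials in the same way. These account for isoprene lost through leakage, sorption and sampling.

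5. Add the usual amount of isoprene and shake at the assay temperature. Allow the phases to equilibrate before the first sample, so that dissolution is not counted as uptake, and keep shaking to supply the cells with both gases.

6. Sample the headspace at regular intervals and convert peak areas into total isoprene per vial with matching standards. Fit the early, linear decline, since the rate falls as substrate runs low.

7. Subtract the rate of loss in the buffer-only vials and divide by the dry biomass per vial. In a dilute, well-mixed suspension, expect about twice the uptake per vial and the same uptake per milligram.

Run the assay at an optical density of 0.4 and report the rate in the usual way.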